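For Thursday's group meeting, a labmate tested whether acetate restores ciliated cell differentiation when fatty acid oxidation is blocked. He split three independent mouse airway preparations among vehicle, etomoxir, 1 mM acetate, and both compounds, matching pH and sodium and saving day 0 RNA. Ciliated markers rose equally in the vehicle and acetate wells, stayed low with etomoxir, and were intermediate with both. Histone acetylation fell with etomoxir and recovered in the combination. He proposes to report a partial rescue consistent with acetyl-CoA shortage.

His reading is sound. Experiments like this become misleading when the supplement suppresses differentiation by itself, as 5 mM acetate or citrate can in airway cultures. Cells may then receive acetyl-CoA and still fail to mature. His acetate-only wells induced their markers as well as vehicle did, at the same dose and in the same preparations, so that problem is absent. He can finish the ordinary analysis.

First, he should express each marker on a log scale and plot the day 0 values beside the four treatments, so that readers can see the size of normal induction.

Second, he should take the mean log expression for vehicle (V), etomoxir (I) and the combination (B), and calculate the fraction rescued as (B − I)/(V − I). Zero means no recovery and one means complete recovery. The acetate-only mean, S, sets an approximate ceiling of (S − I)/(V − I). Because S matches V, his ceiling is about one and the fraction can be read at face value.

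Third, he should show each preparation separately and give an uncertainty interval, treating preparations as the replicates. The claim of partial rescue depends on the combination exceeding etomoxir by more than experimental noise.

Fourth, he should present the histone acetylation alongside the transcripts. Its recovery indicates that acetate reached the acetyl-CoA pool serving the cytosol and nucleus, though it says nothing direct about mitochondria.

He can then write that acetate partly restored marker induction, consistent with acetyl-CoA shortage contributing to the defect. There is no reason to lower the dose or hold up the report. Responses to these treatments vary among laboratories, so anyone adopting his conditions should check that acetate is equally harmless in their own cells.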